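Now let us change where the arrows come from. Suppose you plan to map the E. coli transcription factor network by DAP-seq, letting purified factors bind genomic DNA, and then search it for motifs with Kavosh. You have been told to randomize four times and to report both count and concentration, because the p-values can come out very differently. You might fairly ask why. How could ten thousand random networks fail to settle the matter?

There are two reasons, one probable and one a matter of arithmetic.

Begin with what happens. Kavosh shares NetMODE's switching schedule, and under that schedule, runs of 10,000 on the E. coli transcription factor network can give visibly different histograms for the same subgraph. Convert the z-scores to p-values and they can be many orders of magnitude apart. How many subgraphs behave this way is unsettled, so assume nothing either way about yours.

The probable reason is that each random network is an edited copy of its predecessor, and near copies tell you less than independent draws. The sampler may linger in poorly connected clusters of networks, or it may just switch too little between samples. Notice that it makes edited copies whichever instrument supplied your arrows.

Now for the arithmetic. Concentration is a subgraph's count over the total of connected subgraphs of its size. If you have 20 among 1,000, that is two percent. If another network has 30 among 3,000, that is one percent. The count went up and the concentration went down. No amount of sampling makes those the same question.

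So find out which one your program tests, and get it to save the counts from each random network. Give it the same input under four seeds, 10,000 networks apiece, keeping every node's incoming, outgoing and bidirectional degrees. For both statistics, take the proportion of networks that equal or beat yours. That resolves to about one in 10,000 and spares you assuming a normal tail. Compare the histograms, means, standard deviations and verdicts, and remember that correlated motifs are not independent evidence.

When the runs disagree, your first move is to try more switching and compare again. Then write down the spread for count and the spread for concentration, each under its own name, and put "unresolved" beside any subgraph whose runs still disagree.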